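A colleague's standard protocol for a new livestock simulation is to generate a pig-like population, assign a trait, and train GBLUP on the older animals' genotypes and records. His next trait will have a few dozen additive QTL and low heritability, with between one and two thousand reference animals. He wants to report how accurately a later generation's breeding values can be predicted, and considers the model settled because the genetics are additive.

Put a tuned random forest into the protocol beside GBLUP. This change matters more than any other, because on simulated pig traits with about 50 QTL the forest gives higher accuracy despite entirely additive gene action. Scarce records and heritability near 0.1 increase the gap. As written, his protocol would report less accuracy than the data can deliver.

He should begin by generating independent replicates and withholding one for tuning. On that replicate, he should try a grid of leaf sizes and numbers of candidate markers per split, keeping the combination whose predictions agree best with true breeding values. Those settings then stay fixed, so the final scores are not flattered by the search.

Next, he should train both models on the same older animals in every other replicate. If he varies reference size, each smaller set should be a subset of the larger one. Including BayesB is sensible, since the forest's gain may come simply from favouring a few markers, which a sparse linear model also does.

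In the later generation, he needs two numbers per model and replicate. One is the correlation between predicted and true breeding values, and the other is the slope from regressing true on predicted. He should subtract GBLUP's correlation from each rival's within replicates, then report the average difference and its standard error alongside the slopes.

GBLUP's slope will be near one. The forest's will be higher, because its predictions are bunched too tightly even when their order is better. Before using them as quantities, he should multiply their deviations from the mean by the slope obtained during tuning.

His existing protocol can stay for traits with thousands of QTL, and for 100 QTL at this reference size. For the present trait, he should report the forest as the preferred predictor when its gain exceeds sampling error, or BayesB if that does equally well.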